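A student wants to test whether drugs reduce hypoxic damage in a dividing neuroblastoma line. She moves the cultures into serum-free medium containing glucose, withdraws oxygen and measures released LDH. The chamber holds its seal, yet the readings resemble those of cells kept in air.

**Why might there be so little damage?**

Serum withdrawal apparently reduces the ATP spent on protein synthesis, letting resting cells live on glycolysis.

**What should she change?**

She should leave 10% serum in the deoxygenated medium, avoid prior starvation and correct the background with medium-only wells. Translation inhibitors, such as 5 µg/mL cycloheximide, should then protect.

**Can she assume this applies to her cells?**

No. It comes from one line, while lowering serum aggravates hypoxic death in some non-neuronal cancers. She should follow hypoxic and normoxic cultures, with and without serum, daily for three days.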